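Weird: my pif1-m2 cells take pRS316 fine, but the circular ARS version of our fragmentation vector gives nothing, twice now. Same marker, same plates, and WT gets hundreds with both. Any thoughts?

It's most likely the telomere seed on the fragmentation vector. A circle carrying one can fail to transform pif1-m2 even though it needs no repair, so this says nothing about BIR. Pif1 acts on telomeric DNA, and the repeats may hinder plasmid establishment or maintenance without it. That mechanism is uncertain, but pRS316 largely clears competence and selection.

For BIR measurements, normalize every strain to pRS316 and rerun wild type that way, since ratios from different control plasmids aren't interchangeable. Don't count on heavier plating to rescue the old control. Also verify some linear vector transformants from pif1-m2 on a pulsed-field gel, because telomere addition could give colonies without BIR.

If you want to confirm the cause, transform wild type and mutant side by side with 100 ng of each plasmid. Plate the whole mutant reaction for the seed-bearing circle, dilute the others to countable numbers, and work through these possibilities:

1. The seed is the problem. Include a version with just that tract deleted, or pRS316 with the tract added. Rescue by deletion, or failure on addition, would pin it down.
2. The vector's origin or another part of the insert works poorly in the mutant. The seedless version would still fail, and you may see pinprick colonies after five to seven days. Moving to the pRS316 origin should help if replication is limiting.
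3. The strain carries a second mutation. Try an independent isolate, or restore PIF1 on a plasmid with another marker.

If rare colonies appear, save them and check by Southern blot whether the plasmid is linear or rearranged.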